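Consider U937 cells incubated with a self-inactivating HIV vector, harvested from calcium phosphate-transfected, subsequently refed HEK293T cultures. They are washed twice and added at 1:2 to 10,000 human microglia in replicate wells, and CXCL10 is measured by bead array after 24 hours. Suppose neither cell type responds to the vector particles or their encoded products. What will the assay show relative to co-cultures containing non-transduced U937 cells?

If the particles and their products do nothing, I need to ask what else the transduced U937 cells encounter that the controls do not. They receive HEK293T conditioned medium, with whatever remains from the transfection, and a non-transduced control does not cancel that exposure.

My first thought is calcium phosphate, since its crystals can activate myeloid cells and the precipitate carries plasmid DNA, which could induce CXCL10 through DNA sensing. But refeeding the producer cells removes most of the free precipitate before the vector accumulates, and the U937 cells are later washed twice. Washing would not remove anything already internalised or undo earlier activation. Even so, the residue would have to deliver enough DNA to the cytosol to sustain an interferon response into the co-culture. Undifferentiated U937 cells transfect poorly even with a full dose of calcium phosphate, so I think that is unlikely from traces.

I also consider soluble material from the producer cells. If each wash leaves roughly 2–5% of the liquid, two washes dilute it several hundredfold or more, before further dilution in the well. HEK293T cells have little functional cGAS–STING signalling and make little interferon or CXCL10 in response to plasmid, so the starting level should already be low. What remains is unlikely to stimulate the microglia or register on the beads.

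Any CXCL10 arising from basal secretion or from contact between U937 cells and microglia should be shared, since both groups contain the same cells at the same ratio.

I therefore expect about the same CXCL10 in both co-cultures, a ratio near one within assay variation. That shared baseline need not be zero, but carry-over from this preparation is unlikely to raise it appreciably.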